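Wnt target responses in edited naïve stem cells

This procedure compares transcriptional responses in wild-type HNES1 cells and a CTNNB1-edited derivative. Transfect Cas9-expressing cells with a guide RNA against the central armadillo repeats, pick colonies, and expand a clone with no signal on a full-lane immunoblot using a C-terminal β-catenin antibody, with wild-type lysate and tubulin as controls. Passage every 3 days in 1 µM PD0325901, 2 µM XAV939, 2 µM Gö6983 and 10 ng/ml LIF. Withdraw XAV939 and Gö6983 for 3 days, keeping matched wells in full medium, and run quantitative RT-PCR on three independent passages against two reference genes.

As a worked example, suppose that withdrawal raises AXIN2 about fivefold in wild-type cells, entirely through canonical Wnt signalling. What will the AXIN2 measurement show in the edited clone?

The first thing to consider is what else the withdrawn drugs do. XAV939 inhibits tankyrase, which stabilises angiomotins as well as AXIN, so removing it can release YAP. Removing Gö6983 too, while MEK remains inhibited, pushes naïve human cells towards trophectoderm. Your clone may therefore change shape and switch on GATA3 without any β-catenin. That would complicate a broader target panel, but you have stipulated that the AXIN2 rise is entirely canonical, so this route cannot reproduce it. XAV939 also stabilises AXIN2 protein directly, but you are measuring the transcript.

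The other question is whether the edit leaves any signalling activity. An in-frame deletion or a downstream restart would normally retain the C-terminal epitope and appear somewhere on your full-lane blot. An N-terminal fragment could escape detection, but one ending in the central repeats would lack both a complete TCF-binding surface and the C-terminal activation domain. Plakoglobin can replace β-catenin at junctions, helping the colonies hold together, but it is a weak TCF coactivator and is very unlikely to support anything approaching a fivefold response.

Expect AXIN2 to stay essentially flat in the edited clone, at roughly onefold relative to its own full-medium wells, against fivefold in wild type. Its basal transcript should probably remain detectable, at or somewhat below the level in XAV939-treated wild-type cells. Withdrawal relieves β-catenin destruction, and this clone has no functional β-catenin to accumulate.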